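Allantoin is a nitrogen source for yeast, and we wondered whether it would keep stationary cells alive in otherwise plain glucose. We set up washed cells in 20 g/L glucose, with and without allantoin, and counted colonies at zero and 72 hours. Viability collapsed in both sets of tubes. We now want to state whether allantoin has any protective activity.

Let K(g) be the logs of viability lost at glucose dose g. Protection is then P(g) = K_untreated(g) − K_allantoin(g). Untreated killing flattens near 10 mM, but treated killing can keep rising, so P can shrink by about three logs while the control stays unchanged. Your 110 mM result therefore cannot determine protection lower down.

Titrate untreated cells to locate where the plateau begins, since that figure rests on one background. Measure P there and at 110 mM, and estimate the difference with a confidence interval before calling allantoin inactive.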